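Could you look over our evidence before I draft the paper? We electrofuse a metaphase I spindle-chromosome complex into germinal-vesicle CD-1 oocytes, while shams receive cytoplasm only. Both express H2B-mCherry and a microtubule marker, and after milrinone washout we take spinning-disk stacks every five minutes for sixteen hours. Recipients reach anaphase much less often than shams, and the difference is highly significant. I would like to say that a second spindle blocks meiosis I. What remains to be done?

The essential missing experiment is to mature both groups without filming. Your shams account for imaging stress only if recipients are no more sensitive to it. If transfer sensitizes them, imaging could enlarge or create the whole difference, however small the P value.

1. Check the filmed shams against your routine incubator maturation rate. A shortfall points to imaging or handling stress. Continue even if they look healthy, since recipients may still be vulnerable.

2. In every batch, allocate recipients and shams to filmed and unfilmed arms. Match reporter injection, electrofusion, medium and washout time. This step matters most, and you can skip it only if never-filmed oocytes have already shown a similar defect.

3. At sixteen hours, score polar body extrusion in all four arms. Prepare chromosome spreads too, as a polar body can form without segregation.

4. Compute D = sham proportion dividing − recipient proportion dividing, once with filming and once without. The interaction is D(filmed) − D(unfilmed). For its approximate standard error, calculate p(1−p)/n for each arm, where p is the proportion dividing and n the arm size, add the four values and take the square root. Two standard errors either side gives a rough 95% interval. Make sure batches tell the same story.

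5. Attribute the deficit remaining without filming to the transfer. If none remains, and its own interval excludes a meaningful effect, describe an imaging-dependent failure. A wide interval calls for more oocytes.

6. If imaging contributes, keep some oocytes on the stage unilluminated to distinguish light from chamber conditions. Light damage to the extra labeled chromatin is plausible but untested. Cut exposure or fix the chamber, then confirm recovery.

Meanwhile, write: "Fewer recipients entered anaphase under live imaging, which may reflect greater sensitivity to imaging." Your movies remain useful for chromosome orientation and segregation, although the dividing cells are a selected subset. If you move to metaphase I hosts, test that stage separately.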